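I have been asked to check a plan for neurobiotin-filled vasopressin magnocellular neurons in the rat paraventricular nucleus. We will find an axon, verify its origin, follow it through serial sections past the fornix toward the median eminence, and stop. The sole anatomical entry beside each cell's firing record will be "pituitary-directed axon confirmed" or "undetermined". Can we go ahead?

Stopping at the first match makes me pause, because it leaves any further matches unseen. These cells can have several axon-like processes, so a reconstruction that finds one and calls the rest dendrites can overcount dendrites and conceal central projections.

For that harm to occur, however, we would have to say something about the unexamined remainder, by naming it, counting it or declaring a projection absent. Our entry does none of those things. One verified fiber on the pituitary route establishes that the cell has such a fiber, and three more axons would leave that statement true. A fiber that we lose yields "undetermined", which denies nothing.

Tracing the other processes could not overturn a confirmation. I will approve the plan, and we will stop at the first qualifying axon.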